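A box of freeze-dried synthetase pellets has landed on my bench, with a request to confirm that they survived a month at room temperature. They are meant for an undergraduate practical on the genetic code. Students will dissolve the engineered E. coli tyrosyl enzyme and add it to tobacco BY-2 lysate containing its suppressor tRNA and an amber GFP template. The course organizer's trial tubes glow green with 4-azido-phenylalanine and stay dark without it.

A quick yes could approve dead pellets. This lysate can make GFP from the azide and suppressor tRNA without added synthetase, probably using tobacco enzymes, and that glow also vanishes without the azide. The evidence is slim, so I'll check our lysate myself. I'll run matched replicates with and without the enzyme, keeping everything else the same. After blank subtraction, I'll divide their difference by the signal from amber-free GFP. Only a repeatable increase shows surviving activity. If both approach that reference, I'll lower the azide and compare again.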